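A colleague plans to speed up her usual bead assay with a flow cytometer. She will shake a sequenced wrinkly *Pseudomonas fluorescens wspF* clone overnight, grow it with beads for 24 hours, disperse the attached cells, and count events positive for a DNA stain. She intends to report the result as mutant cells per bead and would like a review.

The cytometer will count cells regardless of which colony type they form. Cultures grown this way can yield about a third smooth colonies, judging from bench work on one clone not checked for purity beforehand, so the label "mutant cells" is unsafe. Changing the detector leaves any mixture in place. She should spread dilutions of the overnight and of the bead suspension on half-strength T-soy agar and look for smooth colonies. Her report should give wrinkly and total colony-forming units for both samples, and present the cytometer events as a whole-population count.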